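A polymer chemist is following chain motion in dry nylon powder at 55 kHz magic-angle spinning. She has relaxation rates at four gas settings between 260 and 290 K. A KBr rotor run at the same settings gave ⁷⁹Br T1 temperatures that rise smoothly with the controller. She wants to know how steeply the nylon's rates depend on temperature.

Friction makes the sample temperature T = T_set + h, where h can vary with the setting. Thus ΔT = ΔT_set + Δh, and tracking the controller proves nothing.

Her temperatures, in kelvin, solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, with T1 in seconds, a relation calibrated to about 296 K. Differentiating there gives only about 0.5% per kelvin, so a 2% error becomes 4 K. Because slope is change divided by span, a span overstated by half, which can happen, removes a third of the slope.

She therefore needs a second observable. The bromine shift gives T = T_ref − (δ − δ_ref)/0.025, once corrected for drift and anchored at a known temperature under slow spinning.

These readings can differ by about 10 K, so a third must decide. Sealed neat methanol, at identical settings, spinning and flows, gives T = 409.0 − 36.54d − 21.85d² for peak separation d in ppm (180–330 K).

She should compare values and spans separately, adopting methanol if another span agrees within 1–2 K. If none agree, she reports slopes on every scale. Laboratories' findings vary, so she must test her own probe.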